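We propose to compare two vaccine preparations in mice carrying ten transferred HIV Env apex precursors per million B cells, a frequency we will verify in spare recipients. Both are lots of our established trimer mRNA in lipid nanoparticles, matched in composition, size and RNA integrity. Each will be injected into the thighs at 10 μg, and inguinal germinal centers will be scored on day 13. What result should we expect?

Reviewer's comment: Many readers will fear that so few cells may fail to engraft, but the spare recipients cover that.

I paused instead over the use of one route for two preparations. A common setting can underrate whichever candidate it suits less. In gene finding, for instance, training on genes with long stretches of surrounding DNA can hurt one program and spare another, for unknown reasons. Here the corresponding danger would be soluble apex trimer in Sigma adjuvant, which can barely prime rare precursors from muscle despite working intraperitoneally.

Such a bias requires candidates with different needs, however. Yours are two lots of one formulation, and that formulation works intramuscularly. Expect both to recruit donor cells, to a similar degree. Give each dose in 100 μL total into the thighs, and collect the inguinal nodes as proposed.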